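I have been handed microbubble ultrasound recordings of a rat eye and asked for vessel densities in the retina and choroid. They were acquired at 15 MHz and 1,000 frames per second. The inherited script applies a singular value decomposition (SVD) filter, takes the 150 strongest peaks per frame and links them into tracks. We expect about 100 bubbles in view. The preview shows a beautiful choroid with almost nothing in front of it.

Those 150 places are shared between a bright bed and a faint one. Choroidal bubbles, clutter and noise could fill them all, erasing the retina despite the apparent headroom. That mechanism is inferred from limited evidence, so I need to test it before blaming perfusion or the probe.

I will rerun with the cap removed and everything else fixed. If coherent retinal vessels emerge above the vitreous background, processing hid them. That map will also contain false localizations, so I cannot take densities from it.

For measurement, I need cleaner frames. I will register them by phase correlation and apply SVD over about 800 frames, cutting at the singular value curve's first inflection. If tissue persists, I can add a 50 Hz high-pass filter, lowering it for axial flow below about 2.5 mm/s. Next I will subtract the standard deviation of vitreous intensity throughout, separate the flow directions, localize without a binding cap and keep tracks lasting at least 10 consecutive frames. I want distinct layers and a nearly empty vitreous before quoting numbers.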